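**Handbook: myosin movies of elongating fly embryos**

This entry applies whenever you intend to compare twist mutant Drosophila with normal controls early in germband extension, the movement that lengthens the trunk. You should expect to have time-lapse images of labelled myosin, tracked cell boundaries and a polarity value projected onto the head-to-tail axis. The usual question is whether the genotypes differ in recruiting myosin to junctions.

In these embryos, unequal alignment enlarges the projected gap for about ten minutes. Unprojected amplitudes do not clearly differ, though controls briefly rise slightly faster. Since outcomes depend on the lab, check every dataset.

1. Match labels, imaging and time from extension onset, so that the groups are comparable.
2. Mask pixels within 2 pixels of vertices, where junctions merge, and digitally unstretch cells, because elongation can bias amplitude.
3. Extract amplitude A and angle from each perimeter's period-2 Fourier component before averaging. This step matters most, because projection gives A·cos(2δ), which halves at a misalignment δ of 30°.
4. Calculate A's slope from 1 minute before to 1 minute after each frame, to catch brief differences.
5. Plot projected score, A, slope and absolute δ per embryo, since signed angles cancel. Noise inflates A, so for dim movies first try shuffling intensities among each cell's junctions, an unproven way to estimate a chance baseline.
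6. Report an alignment effect, with amplitude confidence intervals, if the gap shrinks and δ differs. Whenever A or its slope differs, test recruitment by measuring density on back-to-belly junctions.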